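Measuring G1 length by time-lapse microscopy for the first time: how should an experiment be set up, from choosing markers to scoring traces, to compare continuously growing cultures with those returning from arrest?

I'd use H2B-iRFP for tracking plus PIP-FUCCI, whose Cdt1 fragment disappears sharply at S entry. Score that drop, since geminin's rise marks APC/C inactivation and can precede detectable replication by about an hour after mitogen starvation. The lag may differ in your line, so validate your marker in each condition: pulse EdU for 10 to 15 minutes, fix immediately and match cells to their traces.

Image sparse cycling and released cultures side by side in identical medium, every 10 minutes for 48 to 72 hours, at 37 °C with CO2 and minimal light. For RPE-1, arrest with 48 hours of serum starvation or 24 hours of 1 µM palbociclib, and start filming before release.

Score anaphase to S entry in cycling cells, and release to S entry in arrested cells. The latter includes recovery, so also compare their next complete G1. Aim for 100 cells per condition in each of three experiments, and plot cumulative S entry, censoring unfinished tracks, since dropping them makes G1 look shorter.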